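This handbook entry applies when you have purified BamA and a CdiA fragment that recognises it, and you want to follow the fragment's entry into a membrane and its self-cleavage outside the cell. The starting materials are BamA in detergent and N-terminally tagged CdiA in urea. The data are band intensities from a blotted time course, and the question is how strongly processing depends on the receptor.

1. **Use DMPC (14:0 PC).** This choice matters most. Do not substitute E. coli polar extract on the grounds that BamA folds barrels in it. CdiA is thought to bind BamA and then penetrate the bilayer independently of BamA's gate, and it stays uncut in extract. Saturated C10 and C12 PC are weaker options. Saturated C16 or C18 PC, unsaturated PC, and short-chain PE or PG are unsuitable.

2. **Combine lipid and receptor.** Pipette 40 µl of sonicated aqueous DMPC, 20 mg/ml, into 200 µl of 10 µM BamA in Tris-buffered saline (pH 8, 0.03% dodecyl maltoside). This provides about 600 lipids per BamA.

3. **Prepare empty liposomes in parallel.** They measure receptor-independent cleavage, which is modest in DMPC. Switching to a restrictive lipid to eliminate it risks eliminating all activity.

4. **Dilute the detergent.** Ice for five minutes, add 8 ml of detergent-free buffer, and keep cold for 30 minutes so that proteoliposomes form.

5. **Collect the vesicles.** Centrifuge at about 250,000 × g for two hours. Resuspend in 200 µl and disperse by brief sonication until translucent.

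6. **Start the reaction.** Dilute CdiA freshly from urea to 1 µM with about 2.5 µM reconstituted BamA, and withdraw samples over four hours. Maintain 25 °C, because the lipid's melting transition lies near 24 °C.

7. **Quantify the tag blot.** Report cleaved/(cleaved + uncleaved). A working preparation should reach around 70% or higher, with empty liposomes near 10%.

8. **Confirm specificity.** A receptor-binding mutant should drop towards background, and a cleavage-site mutant should give no product.

9. **Check insertion if cleavage is low.** Pellet and wash with carbonate. Insertion precedes cutting, so around 80% should be retained by 30 minutes.

10. **Recheck for new systems.** Support is limited to one BamA-binding fragment without the YP domain, in membranes lacking lipopolysaccharide. Other temperatures or blends may reorder the lipids. For new pairs, try DMPC first, then test headgroups and chain lengths with and without receptor.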